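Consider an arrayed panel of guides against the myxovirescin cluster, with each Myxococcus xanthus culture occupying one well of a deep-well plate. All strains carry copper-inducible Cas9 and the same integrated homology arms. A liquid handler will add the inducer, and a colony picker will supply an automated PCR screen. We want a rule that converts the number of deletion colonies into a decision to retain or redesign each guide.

A deletion colony appears when a cell loses the cluster by recombination between the arms, survives induction and gets picked. The deletion fraction p therefore belongs to a guide and its induction conditions together.

Continuous induction nearly halts growth at around 35–45 µM copper, which suggests running every well at 25 µM for 48 hours. Good guides then give p near 0.1. Yet some guides that give nothing there reach roughly 0.01–0.02 after a short pulse far above the growth limit, probably because it supplies more Cas9 without prolonged damage. A zero under mild induction thus cannot settle a guide's fate. Examples of rescue are few, so the share of this panel that will respond can't be predicted.

Sampling comes next. The chance of finding no deletion among n independent colonies is (1 − p)^n. At p = 0.01, a screen of 24 misses about four times in five. Reducing that risk to 5% requires n = ln(0.05)/ln(0.99), or about 300.

The procedure for each apparently inactive guide follows.

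1. Grow a preculture without copper and divide it among three wells, so that treatments start alike.
2. Leave one uninduced, give one 25 µM for 48 hours, and give one 200 µM for one generation, about 4 hours.
3. Plate each on copper-free agar when its treatment ends, and count viable cells. Use extra plates, because survival after pulsing is not well characterized.
4. Pick about 300 colonies per treatment and confirm deletions by PCR. Estimate p as confirmed deletions divided by colonies screened.
5. Repeat from a fresh preculture, since a gap of a few colonies can be chance.

If too few cells survive, reduce the pulse's length or dose and retest. If enough survive and p rises, retain the guide with the pulse. If enough survive and deletions remain absent, redesign it.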